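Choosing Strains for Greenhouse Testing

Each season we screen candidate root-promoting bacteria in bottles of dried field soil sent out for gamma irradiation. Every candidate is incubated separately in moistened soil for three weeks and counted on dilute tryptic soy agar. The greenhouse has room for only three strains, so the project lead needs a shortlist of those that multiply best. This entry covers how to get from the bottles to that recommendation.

Rank candidates only on counts shown to be theirs. Dry soil can retain living cells after a heavy dose, and their regrowth can make a failing strain look successful. We have little evidence on how common this is, so check every delivery.

1. Moisten and incubate samples of the delivery, plate them repeatedly and retain the plates for seven days or more. Plating only on arrival can miss rare survivors.
2. If there is growth, autoclave the filled bottles within a few days of inoculation and repeat the test. Begin with one 20-minute cycle at 123°C for about 50 g of moist, irradiated soil in a 500 mL bottle. Treat all bottles alike so that altered chemistry does not confound the ranking.
3. Include replicate bottles without inoculum, matched for water, temperature and handling. Plate them whenever candidates are sampled and record the detection limit. Never omit the final date, when survivors have had longest to multiply.
4. Wash the inocula to avoid carrying over nutrients. Measure recovery on day zero, because strains differ in how readily they are extracted, and follow each to its plateau.
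5. Establish the fraction of colonies, f, belonging to each candidate by strain-specific PCR on representatives of every colony type. Parallel selective plates also serve if control soil gives no colonies on them. Pink or red growth suggests Deinococcus, but color cannot settle identity.
6. Rank by net doublings, log2(fN/N0), where N is the final total and N0 is the candidate's day-zero count, both per gram of dry soil. This removes colonies that the candidate did not produce.

Release the shortlist when controls are blank and identities are confirmed. If survivors grew, repeat the screen in retreated soil, because competition can depress a candidate's plateau and the formula cannot undo that. For an older screen lacking both checks, identify saved colonies and incubate spare soil uninoculated before allocating greenhouse space.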